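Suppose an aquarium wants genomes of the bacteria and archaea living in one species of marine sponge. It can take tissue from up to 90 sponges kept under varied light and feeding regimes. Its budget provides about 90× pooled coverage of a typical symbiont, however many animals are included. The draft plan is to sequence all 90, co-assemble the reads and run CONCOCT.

Binning data arise when each sponge's reads are mapped to the shared contigs, giving counts that rise and fall together for contigs from one genome.

**What is wrong with the draft?** It leaves about 1× per sponge. In simulated communities, CONCOCT, MaxBin and MetaBAT worsen as fixed reads are spread toward that depth. MetaGen, a multinomial mixture of raw counts, improves and leads there by roughly 0.2 or more in adjusted Rand index. Expect a similar tendency in sponges, subject to checking.

**What could the aquarium do instead?** It could give CONCOCT 10–20 sponges from contrasting regimes, at 4.5–9× each, without merging their coverage. Alternatively, it could keep all 90 and use MetaGen, which struggles with close strains and with symbionts that vary in proportion.

**How should it choose?** Outcomes depend on the lab reporting them, so it should simulate its 90× over 5, 10, 20, 40 and 90 samples with a few seeds, scoring both programs on precision, recall and adjusted Rand index. Unless another design wins, it should sequence about 15 sponges.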